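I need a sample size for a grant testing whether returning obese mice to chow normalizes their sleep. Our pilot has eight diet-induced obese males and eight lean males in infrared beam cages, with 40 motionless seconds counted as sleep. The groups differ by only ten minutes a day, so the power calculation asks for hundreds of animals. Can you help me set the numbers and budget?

Don't base the calculation on those ten minutes. Beam scoring can erase the one to two extra hours of daily sleep that EEG shows in obese mice, and switching to 20, 30 or 50 seconds does not fix it. Present the pilot as locomotor activity and budget for EEG/EMG in every arm, especially as changing diet can alter sleep without a matching change in movement. Calculate group size from the between-mouse standard deviation of EEG sleep and the smallest recovery worth detecting, running a small EEG pilot if you lack that standard deviation.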